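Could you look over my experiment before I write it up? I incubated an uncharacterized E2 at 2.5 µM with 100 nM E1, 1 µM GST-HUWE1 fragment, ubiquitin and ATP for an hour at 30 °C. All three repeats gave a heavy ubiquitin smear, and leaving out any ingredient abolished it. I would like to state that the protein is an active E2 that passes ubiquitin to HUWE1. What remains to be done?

Repeat the reaction beside an equal concentration of your E2 with its catalytic cysteine changed to alanine. Avoid serine, which can still accept ubiquitin. Purify the mutant identically and confirm that it is folded and unchargeable. Truncated GST-HUWE1 can generate polyubiquitin with an E2 variant incapable of carrying any, while the no-E2 lane stays empty. The evidence is thin and the mechanism unknown, but your repeats would simply reproduce such an error.

Next, test charging directly. Combine 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in magnesium-containing buffer, without ligase or partners, for up to ten minutes at room temperature. Look on a nonreducing gel for a shift of about 8.5 kDa that reduction removes.

Claim transfer if the wild type charges and only it smears. If both forms smear, yours may still be active, so follow discharge of purified, charged E2 onto HUWE1 without E1. Should it resemble Ubc13, try ligase reactions with and without its variant partner, counting monoubiquitination and free chains as products too.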